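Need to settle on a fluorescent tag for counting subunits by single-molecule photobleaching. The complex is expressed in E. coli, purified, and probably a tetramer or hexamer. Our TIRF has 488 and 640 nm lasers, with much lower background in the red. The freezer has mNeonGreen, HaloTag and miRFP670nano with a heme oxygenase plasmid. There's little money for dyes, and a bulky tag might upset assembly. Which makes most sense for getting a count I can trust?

I'd use HaloTag with JF646 or JFX650. These bright, stable dyes give clear steps in your cleaner channel, and you can measure the labelled fraction, which a trustworthy count depends on. A few nanomoles covers many experiments, and it's worth asking Janelia about academic samples.

1. Attach the 33 kDa tag to an exposed terminus through a flexible linker of 10 to 15 residues. Before buying dye, compare size exclusion profiles and activity with the untagged complex.
2. Label 50 µL of 5 µM subunit with threefold excess dye for an hour at room temperature, then desalt. Check labelling by intact mass or dye-corrected absorbance, aiming above 80%.
3. Tether sparsely on PEG-passivated glass, starting near 50 pM, and image with an oxygen scavenger and Trolox. Dilute at the last moment, or crosslink lightly, to limit dissociation.
4. Fit several hundred traces to a binomial model, ideally alongside a known oligomer. At 80% detection, only 26% of hexamers show six steps, but about two thirds show at least five, clearly separating them from tetramers.

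If Halo upsets assembly, try the other terminus. If dye is unaffordable, use mNeonGreen, accepting higher background and a dark fraction that needs calibrating. Keep miRFP670nano for when only a small tag is tolerated, since its dimness and incomplete biliverdin loading both encourage undercounting. If you do use it, try tenfold less inducer and check loading by intact mass, as strong expression may outrun the biliverdin supply even with heme oxygenase.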